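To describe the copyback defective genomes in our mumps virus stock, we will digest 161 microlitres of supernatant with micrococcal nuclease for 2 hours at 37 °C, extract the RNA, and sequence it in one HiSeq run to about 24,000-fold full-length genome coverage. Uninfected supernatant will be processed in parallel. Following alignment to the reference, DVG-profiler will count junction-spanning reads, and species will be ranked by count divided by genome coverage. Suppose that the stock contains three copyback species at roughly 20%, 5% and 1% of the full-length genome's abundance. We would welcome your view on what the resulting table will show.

I start with how many reads each junction should get. At 24,000-fold coverage, abundances of 20%, 5% and 1% give roughly 4,800, 1,200 and 240 crossing reads. Requiring enough sequence on both sides for alignment might remove a third to a half, similarly for each species, which still leaves over a hundred for the rarest.

Could chance in one preparation reorder them? Counting noise is roughly 10% for that species, against gaps of fourfold and fivefold. Assuming roughly ten million genomes per millilitre, 161 microlitres contains over a million, including about 16,000 copies of the rarest copyback. Even a few percent recovery leaves hundreds of independent molecules. Preparation differences might shift estimates by tens of percent, but a reversal is unlikely.

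I also wonder whether two hours of nuclease would consume the copybacks. However, they are encapsidated like full-length genomes, and enveloped when released in particles, so digestion should mainly remove unprotected RNA. Their complementary ends could reduce reverse transcription, but fragmentation and heating should limit that bias.

I therefore expect the three species to head the table in the correct order, at roughly 20:5:1. Their normalised values should be near 0.20, 0.05 and 0.01, probably somewhat lower because of junction mapping losses. Below them, I expect a tail of low-count junctions from rare species, library chimeras and slightly shifted alignments, with essentially none in the uninfected control. I would merge near-identical junctions and take the denominator from outside the trailer region shared with the copybacks.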